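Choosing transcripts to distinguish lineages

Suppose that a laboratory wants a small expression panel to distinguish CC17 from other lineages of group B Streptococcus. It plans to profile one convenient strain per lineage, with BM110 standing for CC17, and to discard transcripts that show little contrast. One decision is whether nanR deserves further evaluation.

Begin by screening each representative for SagCOH1II, using PCR or an assembly search with COH1 as the positive control. This restriction-modification system obstructs transformation and elevates nanR mRNA through methylation. Some 90% of CC17 isolates possess it, and they express more nanR than noncarriers, including those of other lineages. The readily transformed BM110 lacks it, so using that strain would hide the contrast and could eliminate nanR wrongly. Let a carrier such as COH1 represent CC17, measure nanR against gyrA at matched OD600, and judge the candidate on that comparison.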